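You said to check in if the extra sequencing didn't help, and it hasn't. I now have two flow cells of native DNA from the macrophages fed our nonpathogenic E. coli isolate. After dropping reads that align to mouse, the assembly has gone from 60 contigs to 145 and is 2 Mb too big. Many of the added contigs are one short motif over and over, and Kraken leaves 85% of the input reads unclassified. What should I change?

I'd change the host filtering and hold off on more sequencing. The extra 2 Mb is most likely mouse satellite DNA, which is largely missing from the standard reference and so escapes both alignment and Kraken. The second flow cell gave the assembler more of it.

Run Tandem Repeats Finder on the added contigs and a few thousand unclassified reads. Periods near 234 or 120 bp suggest mouse major or minor satellite, and 6 bp suggests telomere. Very simple repeats in low-quality reads point instead to basecalling artefacts. This cleanup handles both:

- Refilter against a telomere-to-telomere mouse assembly with minimap2's map-ont preset. Keep only unmapped reads, with no mapping quality cutoff.
- Drop reads that are over half tandem repeat, below Q10 or under 1 kb.
- Reassemble with Flye, adding --meta if some host remains. Subsample only after filtering.

If it's still messy, select reads with Dam methylation (6-methyladenine at GATC), which E. coli has and mice lack. Basecall with a 6mA model, preserving the MM/ML tags. Start by requiring three confidently called GATC sites, at least half methylated, and adjust until almost no mouse-mapped reads pass. Without raw signal, or if your isolate lacks Dam, keep reads that map to your convincingly bacterial contigs or that Kraken calls Enterobacteriaceae. Either route can lose plasmids, so check the rejected reads.

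Check depth on the E. coli contigs themselves, since total yield will mislead you. About 40x usually suffices. If you're below 20x, or only need the isolate's genome, sequence a pure overnight culture, which takes a small fraction of a flow cell.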